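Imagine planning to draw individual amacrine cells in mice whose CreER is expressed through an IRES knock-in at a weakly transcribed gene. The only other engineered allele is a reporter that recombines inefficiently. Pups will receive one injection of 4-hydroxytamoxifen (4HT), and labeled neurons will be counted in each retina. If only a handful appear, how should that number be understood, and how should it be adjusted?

The usual approach is to accept sparse labeling and titrate 4HT. Its flaw appears with rtTA and Tet-responsive CreER at Rosa26, where doxycycline begun after about embryonic day 5 labels few or no retinal ganglion cells despite high 4HT.

Here the host gene drives CreER, so no doxycycline window exists. The expected count equals the number of expressing cells multiplied by each cell's chance of recombining. Weak expression and an inefficient reporter both shrink that chance, so a handful is what this pairing predicts. Draw those cells, and titrate 4HT as usual if you need more.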